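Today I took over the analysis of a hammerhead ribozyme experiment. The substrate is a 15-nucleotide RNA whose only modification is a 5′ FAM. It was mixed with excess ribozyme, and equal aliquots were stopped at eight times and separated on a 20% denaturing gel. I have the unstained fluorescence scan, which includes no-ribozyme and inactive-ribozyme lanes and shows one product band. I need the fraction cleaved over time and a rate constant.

My first question is whether a mole of substrate and a mole of product give the same signal. That needs care with FAM–BHQ1 probes. BHQ1 can lose most of its quenching in a denaturing gel, probably through chemical modification, so intact probe can be over half as bright as product. A correction borrowed from solution readings or FRET distances then greatly underestimates cleavage, and the ratio has to be measured in the gel.

This RNA carries only FAM, so there is no quencher whose behavior could change. The substrate and its labeled fragment each have one fluorophore attached to the same neighboring bases. The ordinary band fraction is appropriate, and I will go ahead with it.

1. I will check that neither band saturates the detector, since clipped peaks would distort the ratio.
2. I will locate full-length RNA in the two control lanes and identify the faster band as product. The controls will also show whether any RNA broke down without active ribozyme.
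3. I will draw consistent boxes around the bands and subtract nearby background to obtain the substrate intensity S and the product intensity P.
4. I will calculate the fraction cleaved as F = P/(P + S). Because this ratio is taken within each lane, small loading differences cancel.
5. I will fit F(t) = Fmax × (1 − exp(−kt)), leaving the plateau free because some substrate may never react. I will inspect the residuals to see whether one exponential is adequate.
6. I will confirm that P + S is roughly constant across the series. A steady decline would send me looking for lost material or smaller fragments that ran off the gel.

Then I can report the fractions, k and Fmax, with uncertainties from the fit. No brightness correction or extra calibration gel is needed.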